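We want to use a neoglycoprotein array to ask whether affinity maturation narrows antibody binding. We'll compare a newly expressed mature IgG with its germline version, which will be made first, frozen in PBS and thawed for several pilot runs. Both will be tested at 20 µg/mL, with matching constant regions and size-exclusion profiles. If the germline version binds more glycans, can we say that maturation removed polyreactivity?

Your two samples will differ in handling as well as sequence. That matters whenever breadth of binding is the readout, because mistreated proteins can bind more things, probably after clumping or partly unfolding.

Only the germline antibody will have been frozen, so the error would favour your hypothesis, and you could credit maturation with a storage effect. Freezing unprotected IgG can create convincing glycan signals that matching size-exclusion traces won't rule out.

Profile each antibody before it is ever frozen. Give both 0.2 M trehalose, using one part 1 M stock to four parts antibody, then freeze single-use aliquots and compare them after one thaw each. Inspect the spots that tend to report freezing damage, dinitrophenylated BSA and the Kdo trisaccharide. Count extra germline binding only if the unfrozen material shows it too.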